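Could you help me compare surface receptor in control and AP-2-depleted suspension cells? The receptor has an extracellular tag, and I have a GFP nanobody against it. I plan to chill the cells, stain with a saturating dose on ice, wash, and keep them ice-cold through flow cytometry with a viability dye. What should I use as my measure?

Running short of nanobody is the common worry, but your saturating dose covers that. I would also ask whether the label can move before you read it, since a lasting signal can report where something used to be. In animals that secrete nanobody continuously, internalized receptor can probably supply most of the glow, so removing the endocytic adaptor AP-2 can dim cells without lowering surface receptor.

That requires uptake while label is present. Your cells meet the nanobody only in the cold, when endocytosis is halted, so the signal comes from the surface.

Use the ordinary measure. Gate live single cells, take median green fluorescence, subtract that of identically stained untagged cells, and compare the groups. Brighter cells have more surface receptor.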